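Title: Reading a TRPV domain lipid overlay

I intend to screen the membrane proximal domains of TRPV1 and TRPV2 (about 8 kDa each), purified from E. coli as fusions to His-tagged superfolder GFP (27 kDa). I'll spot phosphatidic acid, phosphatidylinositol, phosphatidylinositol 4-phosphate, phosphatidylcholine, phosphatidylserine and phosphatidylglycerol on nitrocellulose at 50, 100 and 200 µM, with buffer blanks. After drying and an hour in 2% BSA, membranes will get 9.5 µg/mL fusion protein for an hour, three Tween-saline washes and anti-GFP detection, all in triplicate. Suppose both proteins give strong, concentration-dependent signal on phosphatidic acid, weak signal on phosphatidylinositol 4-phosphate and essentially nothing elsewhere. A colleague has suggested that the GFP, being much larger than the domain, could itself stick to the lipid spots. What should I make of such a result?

Let's follow the signal from the spot. We dry lipid down, block, add roughly 0.27 µM fusion, wash and detect whatever GFP remains. Free GFP from cleavage would be detected too, but only if it stuck to something.

Could GFP be doing the sticking? Its size tells us little, because binding depends on surface chemistry. Superfolder GFP is very soluble and net negative near neutral pH, where the His tag is mostly uncharged. To explain our result, the tag would need to survive Tween washes on phosphatidic acid while ignoring anionic phosphatidylserine and phosphatidylglycerol. That is unlikely, and the same selectivity argues against the antibody sticking to lipids generally.

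We can also lose lipid along the way. Species differ in retention and presentation on nitrocellulose, and phosphoinositides can wash off more readily. That limits how precisely we rank affinities, but it does not create the strong positive.

So we should read this as both domains preferentially binding phosphatidic acid in the overlay, with weaker apparent binding to phosphatidylinositol 4-phosphate. An equimolar His-GFP strip, at about 7.3 µg/mL, should be essentially blank and would answer our colleague. Liposome binding would then show whether the preference holds in a bilayer.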